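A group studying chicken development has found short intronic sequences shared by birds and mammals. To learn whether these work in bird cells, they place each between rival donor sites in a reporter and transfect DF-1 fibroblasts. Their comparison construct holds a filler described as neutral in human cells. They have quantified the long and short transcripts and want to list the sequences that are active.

The two transcripts arise from donors competing for the same acceptor. If the distal and proximal donors are used at rates d and p, the distal share is d / (d + p). In a simple model, an insert multiplies p by f, giving d / (d + fp).

Equal shares thus imply equal f, without implying f = 1. A filler chosen to lack exonic regulators can contain an intronic suppressor and conceal every candidate of similar strength.

Locating f = 1 requires independent references. Take six to nine unrelated fillers of the candidates' length, and search them, the original and all junctions for exonic and conserved intronic motifs. Measure distal shares in triplicate, because unrecognized elements also act. Show every filler, and declare any reclassified for having a motif plus the predicted shift. Average the others and test candidates against them at p below 0.01, then against the most suppressive one.

Mammalian catalogs and the tendency toward proximal suppression may not carry over to chicken, so read the original filler's bias from this panel.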